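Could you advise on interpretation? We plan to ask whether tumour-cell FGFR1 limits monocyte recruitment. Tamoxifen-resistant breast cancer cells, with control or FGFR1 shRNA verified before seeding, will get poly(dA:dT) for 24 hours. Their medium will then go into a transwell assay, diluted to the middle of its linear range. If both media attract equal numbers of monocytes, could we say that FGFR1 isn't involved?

A ceiling on migration is the usual objection, but your dilution takes care of that.

My hesitation is that you are collecting a product over a period, having verified the producers only beforehand. If the producers become more alike along the way, so may what they release. Should FGFR1 return while the medium is being conditioned, you could underestimate its influence on recruitment or miss it altogether.

So no, not yet. Poly(dA:dT) can undo shRNA depletion of a transcript, in part or in full, by 24 hours, even where control expression never moves. We don't know why, and protein recovery hasn't been established.

When you take the medium, lyse the cells beneath it. Measure FGFR1 mRNA, and ideally protein, in both lines with and without stimulation. If stimulated knockdown cells have come close to stimulated controls, report equal migration as inconclusive, and make fresh medium from FGFR1-knockout cells.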